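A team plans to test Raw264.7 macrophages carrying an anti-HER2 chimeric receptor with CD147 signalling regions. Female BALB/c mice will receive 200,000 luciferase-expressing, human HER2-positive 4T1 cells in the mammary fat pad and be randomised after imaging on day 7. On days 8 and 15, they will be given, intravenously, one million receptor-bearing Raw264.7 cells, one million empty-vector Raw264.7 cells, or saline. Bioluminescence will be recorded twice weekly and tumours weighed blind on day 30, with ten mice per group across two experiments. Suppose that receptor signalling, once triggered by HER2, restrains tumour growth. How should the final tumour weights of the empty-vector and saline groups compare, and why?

Let's follow the empty-vector cells from the syringe to the balance. We inject a million on each of two days, and they first meet the lung capillaries, where many lodge. Others end up in the liver and spleen, and many die. As a rough estimate, a few percent or less reach the mammary tumour, meaning tens of thousands of cells at most. They have no HER2 receptor, so the signalling we assume restrains growth is never triggered.

What could those arrivals turn into? The tumour could push them towards a growth-promoting state that supports vessels and suppresses T cells, which would inflate this control and flatter the engineered cells. But 4T1 tumours already recruit very large numbers of host myeloid cells. To shift the weight appreciably, our small addition would have to rival that population or supply something it lacks. With established tumours and intravenous delivery, that is unlikely, although a modest increase is possible.

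What about the cells left elsewhere? Raw264.7 is a transformed line of BALB/c background, so survivors can divide and may form deposits over the three weeks. We should watch for illness and inspect lungs, liver and spleen at necropsy. To change our number, though, they would have to form a sizeable part of the fat-pad mass or make the mice ill enough to slow its growth. Both are less likely than a weight dominated by fast-growing 4T1 and its host stroma. Bioluminescence, which comes only from 4T1, gives us a rough cross-check.

So we expect the empty-vector and saline groups to have about the same final tumour weights, with the receptor-bearing group lighter than both. Unmodified macrophages lack the HER2-triggered activity and add little to the myeloid cells already present. Receptor versus empty vector is the right test of the receptor, and the saline arm would expose any effect of the carrier cells.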